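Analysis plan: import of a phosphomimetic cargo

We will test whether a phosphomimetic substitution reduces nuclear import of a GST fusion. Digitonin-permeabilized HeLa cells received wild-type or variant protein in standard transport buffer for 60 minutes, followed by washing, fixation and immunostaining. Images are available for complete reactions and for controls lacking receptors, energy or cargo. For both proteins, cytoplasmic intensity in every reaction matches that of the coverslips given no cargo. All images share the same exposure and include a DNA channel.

Nuclear-to-cytoplasmic ratios understate import when recombinant cargo binds cytoplasmic remnants and survives washing. Where that happens, adding 0.01% Triton X-100 to the reaction, with a check of nuclear integrity, can lower the background. Here, however, the cytoplasm is no brighter with either protein than without cargo. There is no appreciable bound material to remove, so we will keep the standard buffer and analyse the existing images as usual.

1. We will outline nuclei in the DNA channel and define an adjacent cytoplasmic ring, using the same rules throughout.
2. We will subtract the intensity of a cell-free area from both regions and exclude overlapping or saturated cells.
3. We will divide mean nuclear by mean cytoplasmic intensity for at least 30 cells per condition.
4. We will confirm from the controls that accumulation requires receptors and energy.
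5. We will compare variant and wild type within each independent experiment, treating experiments as the replicates, and report the difference with its confidence interval.

A consistently lower ratio for the variant will be interpreted as reduced import under these conditions.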